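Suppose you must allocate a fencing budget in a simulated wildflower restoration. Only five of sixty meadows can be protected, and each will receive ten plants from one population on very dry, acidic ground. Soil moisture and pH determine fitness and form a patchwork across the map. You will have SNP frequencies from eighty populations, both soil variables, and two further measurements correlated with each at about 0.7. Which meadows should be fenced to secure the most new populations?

**1. What should the spending decision rest on?**

It needs a ranking of establishment prospects. Geometric genomic offset provides one by weighting environmental differences by their associations with allele frequencies. However, the usual practice of fitting all variables together falls short when drivers are mixed with correlated proxies. In patchy simulations it can lose about a third of the explained variation and trail plain Euclidean environmental distance. The essential move is to fit each variable alone.

**2. How do you produce the ranking?**

Retain all SNPs with minor allele frequency above 1%, without screening for outliers. Put their frequencies in Y and the six scaled variables in X. Choose the number of latent factors, K, from a genetic principal component analysis. For each variable k, run this in R's LEA package:

`lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`

Join the results into B, with L rows for SNPs and six columns. For each meadow, form d, its environmental differences from the source on the scale of X. Compute dᵀBᵀBd/L and sort the meadows from lowest to highest. Lower values predict better establishment.

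**3. Why does the joint fit do worse, and does the answer affect the decision?**

The loss is known to enter when coefficients are estimated, but the mechanism is unsettled. A joint model may share effects noisily among correlated variables. It may also credit complex allele patterns or leftover population structure to the wrong variable. The recommendation doesn't depend on either explanation being right. This case has the conditions under which separate fits help: one source, about ten founders, and included drivers with equal numbers of proxies correlated at no more than about 0.8. The benefit could not be assumed for real meadows or for data lacking the drivers. Here, fit separately and fence the five meadows with the smallest offsets.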